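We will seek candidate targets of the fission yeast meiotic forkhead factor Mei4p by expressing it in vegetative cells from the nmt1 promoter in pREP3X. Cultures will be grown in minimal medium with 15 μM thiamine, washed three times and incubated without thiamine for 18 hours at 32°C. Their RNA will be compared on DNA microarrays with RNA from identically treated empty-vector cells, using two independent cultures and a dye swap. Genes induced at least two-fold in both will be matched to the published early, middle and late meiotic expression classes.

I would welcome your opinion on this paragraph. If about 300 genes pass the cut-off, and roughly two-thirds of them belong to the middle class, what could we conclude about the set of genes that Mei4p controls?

The design suits a search for candidates. The empty-vector comparison accounts for thiamine withdrawal and plasmid selection, the dye swap addresses labelling bias, and 18 hours allows nmt1 to become induced.

One might wonder whether abundant Mei4p would occupy sites normally used by the related forkhead factors Sep1p and Fkh2p. It may, but their mitotic targets number roughly in the dozens, too few to explain about 200 middle genes. Cross-activation could add some individual entries without changing the overall pattern. Middle genes make up roughly a tenth of the genome, so chance would put only about 30 in a list of 300. Your result would be a six- to sevenfold enrichment.

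You could therefore conclude that Mei4p is sufficient, even in vegetative cells, to induce a substantial part of the middle meiotic programme, strongly supporting its role as a major activator of that class. Those 200 or so genes would be your best candidate targets, direct or indirect, with priority going to those that carry upstream forkhead-binding FLEX motifs.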